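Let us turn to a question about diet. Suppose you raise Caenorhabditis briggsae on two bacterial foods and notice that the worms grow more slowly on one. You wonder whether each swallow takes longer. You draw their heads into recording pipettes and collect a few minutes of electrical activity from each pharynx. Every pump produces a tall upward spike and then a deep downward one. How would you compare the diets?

Most people time those spikes, E to R, but that stops the clock at corpus repolarization, while the terminal bulb is still contracting. Before declaring the diets equivalent, measure from E to little r, the small downward spike after R that marks bulb repolarization. Alternatively, film the grinder from movement onset to its farthest point. In paced wild-type C. elegans, these endpoints reveal lengthening by the L-type antagonist nemadipine-A that E-to-R can miss. Laboratories have had mixed results, and ours is another species, so verify your spike timings against video.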